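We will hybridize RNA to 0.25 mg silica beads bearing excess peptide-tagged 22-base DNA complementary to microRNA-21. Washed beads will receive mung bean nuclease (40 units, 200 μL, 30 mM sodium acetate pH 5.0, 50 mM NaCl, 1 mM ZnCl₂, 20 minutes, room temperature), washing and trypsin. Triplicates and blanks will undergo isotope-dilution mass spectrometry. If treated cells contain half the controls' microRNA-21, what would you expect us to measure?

I start with what keeps the reporter on the bead. With the peptide at the probe's free end, cutting unpaired DNA releases it into the wash, while a probe paired with microRNA-21 retains it for trypsin. The signal should therefore count protected probes.

Could the nuclease also attack those hybrids? Mung bean nuclease can nibble fraying ends and degrade duplexes at high doses, and microRNA-21 is fairly AU-rich. However, the enzyme strongly prefers single strands, and the 22-base probe is covered along its length. In this salt I would roughly estimate a melting temperature of 40 to 50 °C, well above room temperature. Forty units is generous, but the exposure is cool and brief, and surface attachment tends to slow attack. More importantly, losing even a third of the hybrids would remove about the same fraction from both groups. To distort the ratio, the loss would have to be nearly total or depend on hybrid abundance, which is unlikely when excess probe makes the enzyme's workload similar in every tube.

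I also wonder whether the other ingredients remove or retain reporter. Twenty minutes at pH 5 causes negligible depurination, and 1 mM zinc supports the nuclease without appreciably hydrolysing RNA under these conditions. Both are washed out before trypsin. Silica could hold some released peptide or shelter uncut probe, adding a background that pulls the ratio towards one. A background equal to a fifth of the true control signal would turn 0.50 into about 0.58, but the blanks measure that contribution and allow its subtraction.

I would expect the treated samples to give about half the controls' blank-corrected reporter signal, measured against the isotope standard, for equal RNA input. Absolute amounts could run somewhat low unless synthetic microRNA calibrators go through the same procedure, but the twofold difference should be preserved.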